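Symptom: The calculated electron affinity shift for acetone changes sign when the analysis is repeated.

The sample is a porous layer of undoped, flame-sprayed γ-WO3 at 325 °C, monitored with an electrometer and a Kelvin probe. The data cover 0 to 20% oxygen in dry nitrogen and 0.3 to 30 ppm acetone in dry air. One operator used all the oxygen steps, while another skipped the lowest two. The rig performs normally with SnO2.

Dry oxygen data on this oxide need not reflect band bending alone. Resistance can vary non-monotonically with work function, so different subsets give different references. Molecular oxygen adsorption is a suspected, unproven cause.

Plot both signals against oxygen. Unless both increase reversibly and ln R is linear in φ, present that series without a fit and withdraw the single affinity values. Fit the acetone data separately to ln(R/R_air) = Δφ/(mkT). They can still be log-linear, making m your better guide to transduction, although straightness does not establish constant affinity.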